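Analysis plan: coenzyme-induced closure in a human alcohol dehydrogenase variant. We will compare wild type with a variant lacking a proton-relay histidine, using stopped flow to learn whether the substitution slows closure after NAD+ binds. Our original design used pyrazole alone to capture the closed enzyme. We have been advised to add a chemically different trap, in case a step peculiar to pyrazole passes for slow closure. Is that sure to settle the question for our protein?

It is the right design, but it does not guarantee an assignment. In horse liver H51Q with NAD+, the limiting rate is about 30-fold lower with pyrazole than with trifluoroethanol, because a step specific to forming the pyrazole complex is slow. Comparing traps exposes this whichever trap-specific step is responsible. Whether human variants behave alike is unsettled, so we will treat a slow rate from one trap as unassigned.

Extra pyrazole cannot replace the comparison. It speeds binding but leaves a later first-order step unchanged, and pyrazole curves fit equally well with the slow step before or after binding.

We will start from these conditions:

1. Run variant and wild type at 25 °C under nitrogen, in 33 mM sodium sulfate and 0.25 mM EDTA at matched pH near 8. Vary both NAD+ and trap.
2. Record absorbance at 293 nm with 2–20 mM pyrazole, 0.047–1.8 mM NAD+ and about 11 µM sites.
3. Record protein fluorescence with 4–30 mM trifluoroethanol and 2 µM sites, exciting at 290–295 nm and collecting at 320–340 nm.
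4. Fit each trace to an exponential plus a linear term. Obtain limiting rates from a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol.
5. Fit both step orders globally. Reject models needing very different constants across traps for a step before trapping, since that step cannot depend on the trap.
6. Estimate closure from the global fit of the fast trap's fluorescence. Label it model-dependent, because a scheme without closure before trapping also fits such data.

If the defect persists with both traps, we will run 0.06–0.28 mM caprate by fluorescence before blaming closure, since caprate need not deprotonate. A pyrazole-specific defect should instead largely disappear with trifluoroethanol. On that result, we will attribute the slow rate to formation of the pyrazole complex and take our closure estimate from the trifluoroethanol fit.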